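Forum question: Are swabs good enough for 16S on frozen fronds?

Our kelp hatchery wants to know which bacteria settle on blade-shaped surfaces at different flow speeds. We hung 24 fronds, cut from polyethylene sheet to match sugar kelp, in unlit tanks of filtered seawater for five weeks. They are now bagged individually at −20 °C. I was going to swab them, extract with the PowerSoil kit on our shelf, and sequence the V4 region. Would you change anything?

Best answer: Swabbing followed by bead beating is the usual route, and on real seaweed it has a flaw. The swab damages host surface cells, their chloroplast DNA enters the extraction, and general 16S primers amplify it along with the bacteria. Bead-beating kits can increase that carryover. With real blades, even frozen ones, I would shake the tissue in buffer containing a detergent–enzyme biofilm remover, clear the debris with a slow spin, and pellet the bacteria for bead-free extraction.

Your fronds are polyethylene, though. They have no cells to rupture and no kelp alginate to inhibit PCR, and unlit tanks will not have grown an algal film on them. Go ahead as you intended.

1. Thaw each frond in its own bag and handle it with clean gloves and sterile forceps.
2. Mark off the same area at the same position on every frond, because flow varies along a blade.
3. Moisten a sterile swab with sterile buffer and rub that area firmly in two directions, rotating the tip. Keep the time and pressure consistent.
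4. Cut the tip into a PowerSoil bead tube and follow the manufacturer's instructions. Spread the flow treatments across extraction batches.
5. Take an unused swab, a swab of unexposed sheet and a reagent blank through the whole process. Thin films yield little DNA, which makes contamination more prominent.
6. Amplify a few extracts undiluted and at tenfold and hundredfold dilution. Further purification is needed if only the dilutions work.
7. Amplify and sequence V4 from all samples and controls.
8. Assign taxonomy, inspect the controls, and remove any stray organelle reads that came in with the water. Then compare communities across flow speeds, accounting for fronds that shared a tank.

A two-hour wash to spare host cells would gain you nothing on plastic.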